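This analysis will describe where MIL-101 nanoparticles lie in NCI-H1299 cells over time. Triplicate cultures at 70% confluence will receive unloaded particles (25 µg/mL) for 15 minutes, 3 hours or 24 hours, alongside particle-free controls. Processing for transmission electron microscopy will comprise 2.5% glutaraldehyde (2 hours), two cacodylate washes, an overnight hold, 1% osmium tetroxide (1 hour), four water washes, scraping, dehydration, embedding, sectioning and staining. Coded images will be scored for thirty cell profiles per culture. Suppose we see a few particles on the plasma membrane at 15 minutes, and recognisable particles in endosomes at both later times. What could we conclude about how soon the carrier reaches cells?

Let's follow a particle from the medium to the image. It diffuses or settles onto a cell, then faces fixation, washes and scraping. Loosely attached particles could be lost, although glutaraldehyde should help retain those bound through proteins. A thin section then samples only roughly one percent of a cell. Both effects make early attachment look sparser, but even substantial losses would not undo the observation that some particles had arrived.

Could the framework dissolve during the overnight hold or staining? MIL-101, particularly the iron form, can degrade in aqueous buffers. However, recognisable particles at every time show that enough survives to be located.

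Could we instead be seeing false arrivals? Particle-free controls check for stain deposits. Scraping might relocate an occasional particle, but free particles have largely been washed away by then, and it would not place them inside fixed endosomes.

We can therefore conclude that some carrier reaches the cell surface within 15 minutes, is internalised by 3 hours, and is present in endosomes at 24 hours. Those times are upper bounds on first contact and uptake. The sparse early images do not measure how much has bound or exclude some uptake before 15 minutes.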